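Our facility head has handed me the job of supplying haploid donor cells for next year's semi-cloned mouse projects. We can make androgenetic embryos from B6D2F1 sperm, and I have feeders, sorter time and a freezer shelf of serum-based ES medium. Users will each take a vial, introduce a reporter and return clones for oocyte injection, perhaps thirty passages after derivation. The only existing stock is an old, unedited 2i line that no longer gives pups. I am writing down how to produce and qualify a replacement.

The usual improvement on 2i is to swap its MEK inhibitor for a Src inhibitor, giving a2i, and leave the cells in serum. The flaw appears late: paternal methylation at the H19 and IG differentially methylated regions (DMRs) slowly erodes, and births decline. My bank could pass inspection and then fail in users' hands. Starting without serum is no answer, since those outgrowths fail to passage. I need a brief period in serum, with a2i/LIF present all along.

1. I will use fibroblast feeders at every stage and supplement both media with 1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF and penicillin/streptomycin.
2. I will plate zona-free blastocysts in DMEM with 15% fetal bovine serum and standard nonessential amino acids, nucleosides, glutamine and β-mercaptoethanol.
3. After one or two passages, I will switch for good to DMEM/F12 and Neurobasal, mixed 1:1, with N2, B27 and 2 mM GlutaMAX. This step matters most, so users will receive this medium with their vials.
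4. I will sort regularly for haploids and bisulfite sequence both DMRs at early and late passages. Global methylation cannot tell me whether imprints survive.
5. I will retest every returned clone and accept those highly methylated at both DMRs, since even a good line is a mixture. High passage number alone will not disqualify one.
6. We will deliver test litters by caesarean, because natural births hide the growth-retarded pups that signal imprint loss.

If the old stock has lost its imprints, I will retire it. The new medium would remethylate its genome without restoring the imprints or its developmental potential.

This approach rests on a few lines followed to about passage 60. The switch changes more than serum, so the cause is not settled, and I will keep monitoring our own stocks. Rasgrf1 methylation can still be lost and needs its own assay if a project depends on it.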